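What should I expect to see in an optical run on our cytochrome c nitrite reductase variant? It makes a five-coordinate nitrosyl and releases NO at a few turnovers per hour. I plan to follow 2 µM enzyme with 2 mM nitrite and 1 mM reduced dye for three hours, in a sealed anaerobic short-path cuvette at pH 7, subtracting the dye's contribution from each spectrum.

You will be watching a complex that loses its ligand and has to be regenerated at a price. Species like that become depleted once the reagent paying for them is gone. In concentrated EPR samples with two equivalents of dye, this leaves half or more of a leaky variant without NO, and a donor is needed to fill it.

Your cuvette has no such shortage. It holds 500 equivalents of dye, and a few turnovers an hour will use only a small fraction of that, so the nitrosyl will be remade whenever NO leaves.

Expect absorbance to rise at 375–380 nm and fall near 410 nm, perhaps over an hour or more, and then to hold steady while the dye slowly goes on oxidising. Run it as planned, with nitrite and dye alone.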